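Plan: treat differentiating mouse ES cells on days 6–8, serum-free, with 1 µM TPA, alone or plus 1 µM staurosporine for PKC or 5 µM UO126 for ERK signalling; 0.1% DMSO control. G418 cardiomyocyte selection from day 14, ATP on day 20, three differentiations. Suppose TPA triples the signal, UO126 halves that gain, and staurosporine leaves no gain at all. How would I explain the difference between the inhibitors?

Your day-20 ATP signal measures how much living, G418-resistant material remains in the well. It reports cardiomyocyte yield, but that depends on how many cells survived days 6–8 as well as on what they became. An inhibitor that killed the progenitors would erase the TPA gain whether or not it touched the relevant pathway.

That is a serious problem for staurosporine. It inhibits a wide range of kinases, and 1 µM is a standard dose for inducing apoptosis within hours. You would be applying it for two days without serum. TPA can offer some protection against apoptosis, but is very unlikely to rescue cells from that exposure. I would expect most of the culture to die well before selection, so even if PKC played no part, you would see no gain. In fact, the signal will probably fall far below the DMSO control, towards background. A value near control would not establish specific inhibition either, since it could reflect regrowth from survivors.

UO126 at 5 µM is much more selective and usually better tolerated. Going from threefold to twofold is consistent with a MEK–ERK contribution, but it could also reflect incomplete inhibition or reduced baseline growth and differentiation. Without UO126 alone, you cannot tell whether it reduces the response to TPA or lowers yield in general.

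The likeliest explanation for the difference is therefore that staurosporine kills the cells while UO126 leaves them alive with a reduced yield. You should not read it as PKC acting partly through ERK and partly through a second branch. Check viability and caspase activation on days 7–8, and add inhibitor-only arms. To test PKC, substitute a more selective inhibitor such as GF109203X or Gö6983, at a dose shown to spare viability while blocking TPA-induced PKC substrate phosphorylation, and confirm that UO126 suppresses phospho-ERK.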